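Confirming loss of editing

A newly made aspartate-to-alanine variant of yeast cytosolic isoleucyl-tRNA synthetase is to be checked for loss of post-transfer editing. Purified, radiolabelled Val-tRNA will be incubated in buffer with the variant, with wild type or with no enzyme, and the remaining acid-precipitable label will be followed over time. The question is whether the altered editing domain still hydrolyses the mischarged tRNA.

Comparisons between these two proteins need care when the signal depends on making aminoacyl-tRNA. The yeast variant charges tRNA with isoleucine three to four times more slowly in the steady state, and in at least one bacterial relative the substitution slows the transfer step too. A valine transfer experiment would therefore need the variant's own isoleucine rate as its reference.

Here the tRNA arrives already charged. Neither protein has to activate or transfer an amino acid, and the mutation's effect on hydrolysis is exactly what is being sought. Wild type is the proper reference.

Fit each decay to a single exponential and subtract the rate constant of the enzyme-free control, since the ester also hydrolyses spontaneously. Work where the corrected rate is proportional to enzyme concentration, and divide by that concentration. Wild type may need diluting to give a measurable curve. If the variant cannot be distinguished from buffer, give an upper limit for its activity.

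Compare the two corrected rates directly, and accept the variant as editing-deficient if it stays near background while wild type rapidly clears the substrate.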